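When does a negative test establish absence? Laboratories tracing Listeria often screen isolates by PCR for a lineage marker. Nearly identical members of a clone can lack that gene, probably through deletion by mobile elements, so discarding negatives discards true matches.

Cell biologists use antithrombin binding to detect a sulfate modification on surface sugars. It recognises only some of the structures bearing that sulfate, so binding can vanish while most of the modification remains. Each test requires a feature that real targets may lack.

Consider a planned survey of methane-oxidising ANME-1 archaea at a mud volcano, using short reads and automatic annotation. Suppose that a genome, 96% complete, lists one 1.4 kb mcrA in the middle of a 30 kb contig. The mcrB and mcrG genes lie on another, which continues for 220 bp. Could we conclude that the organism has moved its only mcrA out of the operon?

The word "only" rests on a negative result from one detector, and targets in an unexpected form also give negatives. Here the gene caller corresponds to the PCR or antithrombin, and a gene severed by assembly to the unrecognised variant. Skipping it would make two copies look like one relocated copy. Unlike a deleted marker, though, the evidence may still be in the file.

Some ANME-1 carry a truncated second mcrA between XerC/XerD-type integrases, while their 1.7 kb operon copy appears only as an uncalled fragment. Check for those integrases, then search the final 220 bp against full-length ANME-1 McrA in all six frames. Align any hit and the short gene to that reference, and examine reads across the junctions. If both integrases and fragment are present, report a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA.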